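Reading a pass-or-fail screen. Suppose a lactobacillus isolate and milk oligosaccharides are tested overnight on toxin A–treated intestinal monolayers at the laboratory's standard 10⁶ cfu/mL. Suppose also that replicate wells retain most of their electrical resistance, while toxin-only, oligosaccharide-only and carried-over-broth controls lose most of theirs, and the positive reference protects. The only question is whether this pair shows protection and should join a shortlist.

Most people would simply record a pass, and here they would be right. Inoculum becomes a concern when a pair seems inactive or its best dose is wanted. On T84 cells, *L. rhamnosus* with bovine milk oligosaccharides protects best at 10⁵ cfu/mL and fails above 10⁷, so a negative result calls for tenfold titration under challenge. That danger is a false negative. This pair already protects clearly against proper controls, and finding a better dose would not change the answer. Add it to the shortlist without titrating.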